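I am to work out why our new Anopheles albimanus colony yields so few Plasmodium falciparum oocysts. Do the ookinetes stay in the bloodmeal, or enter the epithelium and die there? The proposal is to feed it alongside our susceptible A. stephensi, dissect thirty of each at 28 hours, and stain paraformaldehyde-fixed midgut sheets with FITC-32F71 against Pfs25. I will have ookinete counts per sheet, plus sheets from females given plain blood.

A blank albimanus sheet would tempt me to write "no invasion", and that might even be true. But 32F71 leaves ookinetes unseen in sheets fixed this way, however heavy the infection. The plain-blood females cannot distinguish those possibilities.

The stephensi are my real test. The failure is documented for only one protocol and has no settled explanation, so I will put them through precisely our procedure at 28 hours and keep some for oocyst counts on day 10. Stained ookinetes within their epithelium, with clean uninfected sheets, would let me proceed. Empty sheets followed by many oocysts would mean failed detection. With no oocysts either, I would need another feed.

For the question itself, I will collect blood-fed guts of both species at several times from 24 to 48 hours, section them completely at 2 µm and stain with Giemsa. I will read every section at 400× and 1000×, tracking parasites to avoid duplicates and separating those inside the epithelium from those yet to enter. Those counts will be my evidence until the sheet stain proves itself.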